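Anyone testing nanoparticles on lipid vesicles would assume that the saline just balances osmotic pressure. After all, salt alone releases no dye. Yet citrate-coated gold can make vesicles leak in saline while barely doing so in sucrose, possibly because salt stiffens the membrane or clumps the particles.

Microbiologists extend the same trust to phosphate buffer. In mildly acidic broth, a concentration that bacteria tolerate well can make an organic acid far more inhibitory, perhaps through ionic strength. In both fields, something plentiful sits in every tube and helps produce a result that gets credited to something else.

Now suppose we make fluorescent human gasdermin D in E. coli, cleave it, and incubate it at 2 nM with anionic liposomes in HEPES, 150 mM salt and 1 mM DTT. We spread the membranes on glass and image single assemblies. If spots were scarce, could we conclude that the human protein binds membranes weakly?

Look at what we never varied. There are half a million DTT molecules per protein, enough for minor chemistry to matter. DTT stands where the salt and phosphate stood, although the mechanisms needn't match, and those cases can't give us the direction. That comes from mouse gasdermin D, where 1 mM DTT, TCEP or 2-mercaptoethanol can suppress stable membrane association. We might therefore blame the protein for its buffer. Results vary among laboratories, and for the human protein this is only a suspicion.

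So we could claim weak binding only in this solution. To go further, leave out the reductant, including carryover from the stocks, and run a 1 mM sample alongside. Compare spots per area before interpreting size, because protein that fails to insert can wash away unseen. And before protecting those cysteines, find out whether they're free. The mouse protein can emerge from E. coli already S-acylated, so test yours by blocking free thiols and capturing those that hydroxylamine then exposes.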